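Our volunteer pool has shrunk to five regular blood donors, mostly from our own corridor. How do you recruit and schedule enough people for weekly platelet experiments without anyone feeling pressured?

I'd recruit well beyond your corridor and have someone who doesn't supervise any donors manage the bookings. For one or two donors a week, aim for 20 to 30 people, so each gives only every two or three months.

- Check that your ethics approval covers the adverts and any payment, then use institute newsletters, posters and other departments' mailing lists.
- Let people opt in privately. Avoid asking face to face, never recruit your own students or staff, and keep supervisors from knowing who volunteers.
- Post morning slots two or three weeks ahead, with a voluntary standby, and let people cancel without a reason.
- Put the exclusions on the booking page, typically aspirin within 10 to 14 days, other NSAIDs within several days and current illness, so people can rule themselves out discreetly.
- Offer a modest voucher, paid even if the draw fails, and reconfirm consent each visit.
- Keep a coded log of dates and volumes to stay within your approved limits.

Ask neighbouring labs about a shared donor register, which is often the quickest fix. A clinical research facility is better if you can't separate recruitment from line management, while blood service platelets suit method development but respond less well after storage.

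Give your five regulars an easy way out too, by asking everyone to sign up afresh.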